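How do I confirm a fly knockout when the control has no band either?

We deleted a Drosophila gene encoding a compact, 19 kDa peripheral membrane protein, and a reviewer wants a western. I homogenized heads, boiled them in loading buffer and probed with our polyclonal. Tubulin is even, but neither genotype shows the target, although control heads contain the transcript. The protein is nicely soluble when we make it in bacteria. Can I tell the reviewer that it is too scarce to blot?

You cannot say that until you have run an unboiled sample. People usually reserve that precaution for multipass proteins, yet a soluble, compact protein that associates with membranes can also lose its entire signal in hot SDS buffer. Even tubulin bands do not exclude this. How often it happens is unknown, so test your own target.

1. Homogenize and sonicate fresh heads of both genotypes on ice with protease inhibitors.
2. Mix with reducing Laemmli buffer and make two aliquots per genotype.
3. Stand one on the bench for 10–15 minutes, and heat its partner for 5 minutes at 95 °C.
4. Load matching amounts on a single gel straight away, including purified protein given each treatment.

Use the preparation that gives the strongest control band with no counterpart in the knockout. Trust that genetic difference over apparent size, since unheated proteins sometimes run out of position.

Should everything stay blank, try unboiled head membranes and spike purified protein into unboiled extract to find your detection limit. You can then tell the reviewer that the protein was not detected at that limit.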